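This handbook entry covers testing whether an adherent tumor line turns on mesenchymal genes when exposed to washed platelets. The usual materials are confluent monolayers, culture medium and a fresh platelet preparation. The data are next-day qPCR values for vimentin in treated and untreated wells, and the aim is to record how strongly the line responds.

1. Look up the medium's calcium, because it can dampen induction, probably through premature platelet activation.
2. Plan an EGTA series around that concentration. For DMEM, use 0, 1, 1.5, 2, 2.5 and 3.5 mM, since about 2 mM can help and over 3 mM can nearly eliminate induction.
3. Dispense EGTA just before platelets, so they enter calcium-depleted medium.
4. Adopt the best-inducing dose that preserves baseline, adhesion and TGF-β responsiveness, to exclude chelator artifacts.
5. Confirm the gain over zero EGTA before scoring the line, as supporting data are sparse.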